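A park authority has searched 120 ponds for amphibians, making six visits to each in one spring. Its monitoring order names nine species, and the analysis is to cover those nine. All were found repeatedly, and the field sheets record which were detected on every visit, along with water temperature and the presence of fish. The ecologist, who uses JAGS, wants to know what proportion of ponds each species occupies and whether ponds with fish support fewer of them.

Fit an ordinary multispecies occupancy model to the nine species, and apply the usual convergence checks.

A survey this thorough would need special care if total richness were being estimated by data augmentation. In JAGS, with a Beta(0.001, 1) inclusion prior, the indicators for hypothetical unseen species can mix very slowly when almost none were missed, leaving richness with a very high R-hat even after long runs. Here the monitoring order fixes the list. The model has no inclusion indicators, so that problem cannot occur.

1. Arrange the detections by species, pond and visit. Standardize water temperature, and code fish as present or absent.

2. Model each species' presence at each pond as z ~ Bernoulli(ψ), with logit(ψ) = a + b × fish.

3. Model each observation as y ~ Bernoulli(zp), with logit(p) = c + d × temperature.

4. Draw each species' coefficients from normal community distributions. Give the logit-scale means normal priors centered on zero with a standard deviation near 2.25, which is a precision of about 0.2 in JAGS. Give the community standard deviations weakly informative priors.

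5. Run at least three chains from different coefficient values, initializing z at 1 wherever the species was found. Discard the burn-in.

6. Examine traces, effective sample sizes and R-hat. If chains disagree, run longer and review the parameterization before using the results.

7. In each draw, average z across ponds to obtain each species' occupied proportion. Sum z across species to obtain each pond's count, then take the difference in mean count between ponds with and without fish.

8. Check that the conclusions hold under other reasonable priors and covariates, and report posterior means with credible intervals.

State that the results describe the nine listed amphibians. Adding unseen species would lengthen the computation to answer a question the authority has not asked.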